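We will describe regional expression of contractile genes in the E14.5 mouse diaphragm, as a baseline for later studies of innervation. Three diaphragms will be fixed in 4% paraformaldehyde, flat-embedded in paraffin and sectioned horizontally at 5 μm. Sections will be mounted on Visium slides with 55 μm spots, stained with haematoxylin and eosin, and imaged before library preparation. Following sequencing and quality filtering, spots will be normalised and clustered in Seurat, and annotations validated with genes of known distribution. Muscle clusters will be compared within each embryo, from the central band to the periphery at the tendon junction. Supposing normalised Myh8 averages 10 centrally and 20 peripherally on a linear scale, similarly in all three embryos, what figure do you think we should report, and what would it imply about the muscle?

Let's start with what a spot measures. It samples transcripts from a 55 μm patch containing several myotubes and their neighbours, and after normalisation we are essentially reading Myh8 as a share of that mixture. So we should ask whether we could get 10 and 20 if the muscle expressed Myh8 uniformly.

At the periphery, some spots will straddle muscle and tendon. That could create an apparent rise for a gene that tendon cells express, but Myh8 encodes perinatal skeletal muscle myosin heavy chain, and tendon contributes very little of it. To double our signal, the tendon RNA would have to be richer in Myh8 than the muscle RNA. What it really adds is other transcripts to the denominator, so with uniform muscle expression we would see a flat profile or a dip at the edge. As a rough illustration, if tendon supplied a tenth of peripheral RNA, our 20 would correspond to about 22 in muscle alone.

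Could the centre be diluted instead? It contains nerve branches, Schwann cells and synaptic transcripts, but these would have to make up about half of all central RNA, with no matching dilution peripherally. That is unlikely in clusters dominated by muscle, and it would be conspicuous in the histology and marker genes we are already examining. Agreement across three embryos also argues against a chance grazing cut through the sheet.

We should therefore report twofold higher normalised Myh8 at the periphery than at the centre, a log2 fold change of 1, showing the ratio for each embryo. It implies real regional variation in contractile gene expression at E14.5, with the perinatal myosin transcript enriched towards the fibre ends. That is consistent with more advanced contractile maturation near the tendon junction, although it does not mean twice the protein or force.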